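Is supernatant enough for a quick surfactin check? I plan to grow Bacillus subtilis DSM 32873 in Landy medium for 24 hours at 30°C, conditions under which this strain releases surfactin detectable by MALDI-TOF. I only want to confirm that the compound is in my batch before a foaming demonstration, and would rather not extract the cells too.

Surfactin peaks arise in a supernatant spectrum when the strain makes the compound and enough of it enters the medium. You already have both established for this strain, at your temperature and harvest time and in your medium.

Trouble comes when production is assumed from a species name or a gene cluster. B. subtilis 168 has the surfactin genes but shows no surfactin, because its Sfp enzyme is defective and fails to activate the synthetases. Sampling only the liquid also misleads when the target is pumilacidin, which is found mainly in cell surface extracts. To call a product absent in such cases, you would examine both fractions beside a confirmed producer.

Your strain is itself a known producer, and surfactin turns up in the liquid as well as on the cells, so a pellet extract adds nothing you need. Spot the cleared supernatant with cyano-hydroxycinnamic acid, acquire in positive reflector mode, and check the assignment by fragmentation as usual. Go ahead with the 24-hour supernatant alone.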